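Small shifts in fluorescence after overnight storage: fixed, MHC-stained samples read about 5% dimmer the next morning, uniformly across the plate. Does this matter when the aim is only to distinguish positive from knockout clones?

No, it doesn't matter for that purpose. A uniform 5% drop is ordinary after overnight storage of fixed samples, and is about the size of normal day-to-day cytometer variation. A true MHC knockout should sit at or near background, usually tenfold or more below a well-expressing positive, so a shift this small won't change your calls. You can carry on reading the plates the next morning.

Include parental cells and a negative control on each plate, stained, fixed and stored alongside the clones, and set your gates from those. A known knockout is the best negative, but unstained or isotype-stained cells will do. For storage, fix in 1 to 2% formaldehyde for 15 to 20 minutes, wash into staining buffer, and keep the plate sealed at 4 °C in the dark. Washing out the fixative limits autofluorescence and helps preserve tandem dyes.

When you score the clones, look at the histograms as well as the medians. Two peaks suggest a mixed well that needs recloning, while a single intermediate peak may mean that an allele is still intact or that the clone simply expresses less. Overnight storage wouldn't account for either.

If your parental line is naturally dim for MHC, treat the shortlisted clones and parental cells with interferon gamma for 24 to 48 hours and stain again. Low expressers will usually brighten while true knockouts stay negative. Then confirm the keepers by sequencing the target site and freeze early vials.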